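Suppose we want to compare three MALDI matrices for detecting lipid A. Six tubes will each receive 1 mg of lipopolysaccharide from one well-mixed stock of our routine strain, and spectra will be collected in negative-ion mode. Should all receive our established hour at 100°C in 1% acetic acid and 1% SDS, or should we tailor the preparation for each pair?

A common treatment ahead of a comparison can handicap samples that need different conditions. Drug testing has a related problem, since a polymer that releases its drug at one pH may barely dissolve at another. With lipopolysaccharide, a hydrolysis adequate for several strains can leave another largely uncleaved, understating its lipid A.

That requires the starting materials to differ. These tubes all contain the same stock, and the matrices are added only after hydrolysis, so none can be penalised by a resistant strain.

Give all six the established treatment together. Extract the lipid A, assign two tubes to each matrix, and compare the spectra.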